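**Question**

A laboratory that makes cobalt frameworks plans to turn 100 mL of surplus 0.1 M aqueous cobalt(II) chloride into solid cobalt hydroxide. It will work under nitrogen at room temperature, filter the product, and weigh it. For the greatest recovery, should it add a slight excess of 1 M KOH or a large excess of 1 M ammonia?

**Model answer**

Choosing the stronger treatment invites caution, since overdriving a process can divert material into unwanted forms. DNA origami kept warm long after folding, for instance, gathers into aggregates, probably because completed structures adhere.

In Co2Cl2(bbta), KOH can divert cobalt into Co(OH)2, probably by detaching it from the linker. Labs report differing outcomes, so that exchange should be checked by diffraction. It is better done by three 24-hour, room-temperature soaks in 1 M ammonia, at 1 mL per mg.

Such a loss requires a structure worth preserving. Here the cobalt is a dissolved salt, and Co(OH)2 is the goal. Slight excess alkali precipitates it almost completely, whereas abundant ammonia retains cobalt as soluble ammine complexes. Add just over 20 mL of the KOH, then filter, wash and dry.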